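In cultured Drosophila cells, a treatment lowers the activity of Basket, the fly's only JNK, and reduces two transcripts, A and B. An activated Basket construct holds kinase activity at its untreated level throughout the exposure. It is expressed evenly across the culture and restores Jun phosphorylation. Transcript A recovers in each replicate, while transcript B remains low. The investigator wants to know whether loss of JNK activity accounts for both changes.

Start from how a transcript receives its signal. In a simple additive model, its change is the sum of each isoform's change in activity multiplied by that isoform's influence on the transcript, plus any effect arriving by another route.

With two isoforms, this gives ΔB = w1 × ΔK1 + w2 × ΔK2 + R. Restoring the first sets ΔK1 to zero and leaves w2 × ΔK2 + R. A failed rescue could then reflect either a still-inhibited relative or another pathway. Separating them would require individual isoform knockdowns and a test of the shared upstream regulator.

Here, however, Basket is the only JNK, so the second term does not exist. Restoring its activity leaves ΔB = R. Even expression, Jun phosphorylation and the recovery of A show that the construct works, and there is no relative whose outputs those controls could miss.

The usual reading therefore holds. Place A downstream of JNK, and conclude that the treatment can lower B by a route that does not require JNK inhibition. Draw that separate branch and proceed to identify it.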